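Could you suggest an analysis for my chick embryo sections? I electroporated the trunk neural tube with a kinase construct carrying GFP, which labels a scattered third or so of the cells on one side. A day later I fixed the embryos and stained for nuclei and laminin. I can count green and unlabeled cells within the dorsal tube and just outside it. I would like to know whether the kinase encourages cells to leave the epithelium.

Your baseline should be additional embryos electroporated with GFP alone, matched for stage, axial level and labeled fraction. The unlabeled cells in your present sections touch kinase-expressing cells and receive whatever they secrete. Should those neighbors be the main ones to leave, green cells would look unusually stationary, and you would call a promoter of delamination an inhibitor.

1. Outline the same region on the electroporated side of every embryo, and record each cell's color and location.
2. Divide the cells that have left by all cells counted. Do this for the whole region, then within each color.
3. Subtract the GFP-only fraction from the kinase fraction, pairing total with total, unlabeled with unlabeled and green with green. Treat embryos as your replicates.
4. Present the total first, followed by the population responsible. The green difference includes any influence those cells receive from their surroundings.

I cannot tell you whether this kinase acts on neighbors. Dividing cells dilute plasmid, so extra unlabeled emigrants would only be consistent with that idea. Confirmation requires separately marked cells that never received DNA, placed beside test or control cells.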